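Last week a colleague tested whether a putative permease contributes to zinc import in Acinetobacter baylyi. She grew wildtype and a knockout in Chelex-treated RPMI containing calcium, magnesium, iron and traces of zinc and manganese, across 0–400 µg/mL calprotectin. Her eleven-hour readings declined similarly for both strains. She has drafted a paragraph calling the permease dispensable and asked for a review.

Repeat the whole titration with 25 µM MnCl₂ and no added zinc, and make that the main experiment. Calprotectin binds manganese as well as zinc, and a working zinc permease cannot save wildtype from manganese starvation. Matching curves could therefore conceal a real defect. With manganese plentiful, an uptake mutant should fall behind wildtype and recover when 25 µM zinc is also supplied.

Experience elsewhere is mixed, so check on a pilot plate that your strains tolerate this medium and whether it separates them. Hold the word "dispensable" until then.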